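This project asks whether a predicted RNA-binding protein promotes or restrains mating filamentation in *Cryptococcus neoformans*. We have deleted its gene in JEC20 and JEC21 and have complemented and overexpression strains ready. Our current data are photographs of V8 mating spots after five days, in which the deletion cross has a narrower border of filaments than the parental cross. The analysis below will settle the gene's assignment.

**Rationale.** The narrow border leaves the direction open. Losing a repressor can bring filaments out by about 8 hours and still leave a weak border days later, possibly because the response ends sooner.

**Primary readout.** We will mix partners equally, match cell counts across crosses, and use a dilution that separates cells while letting wild type filament. Each suspension will be tilted along a slide thinly coated with V8 agar and kept moist at 26°C under matched lighting. At about 8, 18 and 44 hours, we will photograph interior fields of similar density at 200× and divide filaments by microcolonies. The first look will move earlier if wild type is already filamenting freely. Edges will be logged separately.

**Decision rule.** An earlier start with more interior filaments means repression, whatever the border shows. A delayed start with fewer supports promotion.

**Verification.** The evidence for such reversals is narrow, and laboratories report mixed results. We will therefore run ordinary spots in parallel and test whether overexpression shifts filamentation the other way.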